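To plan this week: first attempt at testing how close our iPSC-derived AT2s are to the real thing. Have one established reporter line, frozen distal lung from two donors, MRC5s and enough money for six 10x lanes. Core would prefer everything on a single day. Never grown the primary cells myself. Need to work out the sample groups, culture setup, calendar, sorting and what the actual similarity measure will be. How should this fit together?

I'd use uncultured primary AT2s as the benchmark and include cultured ones to gauge culture effects. Grow the iAT2s feeder-free for this comparison. Primary cells need the MRC5s, but within a week these can lower SFTPC in iAT2s and push some into a KRT17-positive transitional state, understating the resemblance. The six lanes would be:

- Two for uncultured AT2s, one per donor.
- Two for the same donors' AT2s grown with MRC5s.
- One for feeder-free iAT2s in droplets.
- One for feeder-free iAT2s on inserts, to control for format. Use MRC5s here only if you want to measure their effect, which may vary by line.

This week, confirm that the lung was viably cryopreserved, reserve vials for sequencing day and expand the MRC5s. Snap-frozen tissue would mean switching to nuclei throughout and dropping primary culture.

Working backward from the core booking:

- At seven weeks out, pilot the thaw, sort and culture, ideally with someone experienced. A starting point is 5,000 AT2s and 50,000 MRC5s per 24-well insert in 50% Matrigel, fed CK+DCI every two days, with Y-27632 initially.
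- At three weeks out, start the primary co-cultures with spare wells, and don't passage them.
- At about seven days out, plate the faster-growing iAT2s at 400 cells/µL in droplets and 10,000 per insert. Adjust both start dates from your pilot to reach similar confluence.
- On the day, thaw the reserved vials and harvest everything, aiming for 5,000 recovered cells per lane and over 85% viability.

Sort uncultured cells as live, CD45/CD31-negative, EPCAM-positive and HTII-280-positive, using the same gate to start primary cultures. Cultured samples get only a live EPCAM gate, because selecting on the reporter would hide cells that lost identity.

My main measure would be pseudobulk Spearman correlation to uncultured AT2s on variable genes, using unintegrated counts with cycling cells handled separately. Donor-to-donor correlation gives a rough ceiling. Also score maturation genes such as SFTPA1, SFTPC and PGC, and map to the Human Lung Cell Atlas for the fraction called AT2. With one line, and with feeders and duration differing between groups, the result is descriptive.

If the primary cultures fail, those two lanes go to independent iAT2 differentiations.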